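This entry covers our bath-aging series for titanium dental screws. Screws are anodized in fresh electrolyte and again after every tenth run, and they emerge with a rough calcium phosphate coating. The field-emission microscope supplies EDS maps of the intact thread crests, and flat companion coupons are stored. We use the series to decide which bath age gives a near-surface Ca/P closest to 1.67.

Base the decision on polished sections. Maps of intact, rough surfaces blend depths and can read up to about 0.5 higher, by varying amounts that can reorder the batches.

1. Keep the maps and collect thin-film diffraction patterns first, because wet polishing may dissolve calcium salts.
2. Cut screws perpendicular to the coating, embed in conductive resin, grind, and finish with diamond and colloidal silica to obtain flat geometry.
3. Inspect the outer edge, because it holds the material you need.
4. Acquire three or more separate metal-to-resin line scans at 12 kV, because neighboring points are not replicates.
5. Average the coating's last 2 µm, skipping pores and resin, to isolate the outer layer. Shorten this window to avoid the titania-rich layer. On coatings around 1 µm thick, take 0.5 µm and accept some mixing.
6. Calculate mean Ca divided by mean P, in atomic percent, per scan. Record each batch's mean and spread to show whether differences exceed scatter.
7. Compare the order with diffraction, because support for this procedure is limited and mixtures can also give 1.67.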